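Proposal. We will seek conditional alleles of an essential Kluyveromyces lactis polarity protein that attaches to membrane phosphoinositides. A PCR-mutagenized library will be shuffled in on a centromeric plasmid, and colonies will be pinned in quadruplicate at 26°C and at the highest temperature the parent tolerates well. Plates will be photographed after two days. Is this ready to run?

Review. The design samples only the ends of a range and assumes a steady decline between them. Because cells actively adapt to stress, strong stress can switch on compensation that moderate stress does not. If heat improved this protein's hold on the membrane, useful mutants would look healthy on both plates, and quadruplicates would merely repeat the miss.

Whether K. lactis does this is unknown. In Saccharomyces cerevisiae, though, heat sensitivity need not deepen with temperature: several full-length boi1 alleles are restrictive at 35°C and permissive at 37°C, perhaps because extra PI(4,5)P2 supports their weakened lipid-binding domain.

Please keep the plasmid format, which is how those alleles are obtained, and add plates two and four degrees below your upper setting, checked with a shelf thermometer. Retain anything that grows at 26°C and fails on any warmer plate. Then choose each allele's restrictive temperature from serial dilutions beside the parent.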